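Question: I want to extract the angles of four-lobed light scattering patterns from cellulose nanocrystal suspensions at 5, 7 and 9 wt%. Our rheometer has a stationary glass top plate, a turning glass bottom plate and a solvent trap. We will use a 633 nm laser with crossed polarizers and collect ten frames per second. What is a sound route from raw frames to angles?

Best answer: Start with the fact that you are looking through a moving part. Anything that a probe crosses can mark the measurement, and if that object shifts between readings, its marks appear and vanish as though the specimen were changing.

In this kind of instrument, the glass or other optics can produce thin streaks at 90° and 270° to flow. Crossed polarizers don't necessarily remove them, and they can depend on which patch of bottom plate is in the beam. A peak finder could report them as domains aligned with flow while missing the true lobes, especially in your more dilute samples.

Find out what the instrument contributes before fitting anything. With no sample, take images at several rotations of the bottom plate, keeping beam position, polarizers, exposure and gain as for the experiment. A lone blank may miss the streaks, and subtracting it won't correct something that varies with angle. If they show up, clean the optics and remeasure. Exclude the remaining streak sectors as missing data, with the same widths for all three concentrations.

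Then plot intensity against azimuth in one q band clear of the beam stop. Quote angles only where all four peaks are reproducible, opposite peaks lie about 180° apart, and modest changes of mask width leave them in place. List the others as unresolved.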